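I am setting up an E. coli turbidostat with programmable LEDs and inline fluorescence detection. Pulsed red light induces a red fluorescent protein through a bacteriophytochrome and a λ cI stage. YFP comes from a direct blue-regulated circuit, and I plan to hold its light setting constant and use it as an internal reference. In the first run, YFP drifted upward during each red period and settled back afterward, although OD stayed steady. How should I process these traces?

An inverter contains the most repressor when its output is off, and abundant λ cI can depress a neighboring circuit that has no designed cI target. Your YFP may therefore be suppressed between red periods and recovering during them. Reporter burden would push it the other way. Dividing by this reference would understate your red induction, so hold off on normalizing.

First, annotate the traces with expected cI, which should be high after long periods without red and low after sustained induction. Check the plasmid maps for a second cI source, since both would feed one pool.

Second, step the reactor through combinations of red and blue, including zero for each. Convert pulses using average intensity = peak intensity × fraction of time on. Sample down to 1–2 µW/cm² and below, since these sensors can be half activated there. Watch whether strong blue also induces the red reporter. Wait for both signals to level off at each step, because existing proteins take time to dilute.

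Third, correct for background and channel overlap, and call YFP per OD P. At one blue setting that permits YFP expression, calculate R = P(red output on) / P(red output off) in independent runs. Above one suggests repressor-associated suppression, while below one suggests burden. A value near one cannot exclude both acting together.

Fourth, run the same schedule with the red sensor minus its inverter. Flat YFP would implicate the inverter. The red response will be reversed and may peak roughly sevenfold lower, so the load is not equivalent. An inverter with its reporter deleted should retain suppression without that load, though this is only a proposed control.

This behavior has little published testing behind it, and its mechanism is unsettled. Until your controls show a steady reference, report each channel per OD separately.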